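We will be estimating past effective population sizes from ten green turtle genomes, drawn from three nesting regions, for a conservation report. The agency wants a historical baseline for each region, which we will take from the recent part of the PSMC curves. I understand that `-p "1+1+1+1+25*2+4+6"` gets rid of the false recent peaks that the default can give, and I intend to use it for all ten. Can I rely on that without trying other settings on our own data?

No. Splitting does remove some spikes, but others survive it, and in koalas it also adds spikes to genomes whose default curves have none. Whether turtle genomes can gain spikes this way is unknown, so look at yours. One false peak could greatly inflate a baseline, and the check takes only two more runs per turtle.

1. Fix each turtle's input file and all options other than `-p`.

2. Run your intended `"1+1+1+1+25*2+4+6"`, the two-way split `"2+2+25*2+4+6"`, and the default `"4+25*2+4+6"`. The default is essential, as it reveals whether a peak was there before you split anything.

3. Plot the three together for each turtle, with identical scaling, and look for any interval towering over those beside it.

4. Retain the default for turtles whose curves agree and contain no such interval.

5. For turtles whose spikes depend on the pattern, a practical choice is the curve with the least pronounced one-interval peaks. Accept a split when it takes a spike away without producing another. Never discard a curve for a rise that extends across several intervals. Whichever curve you choose, keep the shifting peaks out of the baseline.

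6. For turtles with a spike under every pattern, go back over depth, mapping and genotype filters. Give the agency no figure for that period unless an independent method corroborates it.

7. Calculate baselines over a stated time window that avoids the shifting peaks and unresolved periods. If one region seems to have held a larger population, recalculate with all ten turtles on a single pattern, and report the difference only if it is still present.

8. Add an appendix giving the selection rule, the pattern used for each turtle and all the alternative curves.

If the deadline allows only one run per genome, use the default pattern and let no baseline rest on a recent single-interval peak.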